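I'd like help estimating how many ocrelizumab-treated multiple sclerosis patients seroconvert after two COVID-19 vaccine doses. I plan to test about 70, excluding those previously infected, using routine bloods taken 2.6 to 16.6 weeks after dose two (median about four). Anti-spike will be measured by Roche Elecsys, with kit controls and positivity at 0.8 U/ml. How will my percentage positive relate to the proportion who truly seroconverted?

Your percentage will track true seroconversion if responders are above the cutoff when sampled and non-responders are below it. The Elecsys assay is sensitive and highly specific, and excluding previously infected patients removes the main alternative source of anti-spike antibody.

The spread of sampling times deserves a thought, since antibody rises and then wanes. To change your count, though, timing has to move someone across 0.8 U/ml, and most changes in concentration won't do that. At the early end, 2.6 weeks is about 18 days after the second dose and at least five weeks or so after the first, by which time most people who will respond have detectable antibody. Your median of about four weeks is close to the expected peak.

At the late end, 16.6 weeks is under four months. The cutoff is very low, and this assay's signal tends to hold up well because it favours the higher-affinity antibodies that develop over time. Even with a fourfold fall, someone who peaked at 20 U/ml would still be clearly positive. Responses on ocrelizumab can be weak, so a patient who barely crossed the threshold could be missed, but that requires both a marginal response and an unusually early or late sample. That should apply to few patients. Most negatives will be people whose B-cell depletion prevented a measurable response at any of these times.

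For scale, each misclassified patient moves the result by about 1.4 percentage points, whereas the 95% confidence interval with 70 patients will be roughly 11 or 12 points either way for a mid-range proportion.

Your percentage positive should therefore be a good estimate of the proportion who truly seroconverted, and you can report it as such with its confidence interval.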